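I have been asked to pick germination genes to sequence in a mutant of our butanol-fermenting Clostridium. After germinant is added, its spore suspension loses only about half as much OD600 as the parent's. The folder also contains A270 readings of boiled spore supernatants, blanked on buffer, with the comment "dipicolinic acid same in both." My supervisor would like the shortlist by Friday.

My shortlist depends on that comment, because missing dipicolinic acid (DPA) could itself explain the smaller OD drop. Spores lacking it can release other UV absorbers without any heating, so matching boiled values settle nothing. I don't know whether this species does that. I'll split every preparation, give one half an hour's boiling and the other an hour at 37°C, pellet, and calculate boiled minus unboiled A270. Then I'll confirm both supernatants by terbium fluorescence against DPA standards. If DPA is missing, synthesis and uptake genes go first.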